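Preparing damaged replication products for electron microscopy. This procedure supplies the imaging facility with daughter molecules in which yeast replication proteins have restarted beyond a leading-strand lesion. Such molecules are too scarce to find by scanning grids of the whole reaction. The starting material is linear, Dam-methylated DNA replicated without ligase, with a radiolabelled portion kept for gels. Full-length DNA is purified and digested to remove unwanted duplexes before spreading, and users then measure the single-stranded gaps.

Cutting only beside the lesion would put lagging-strand daughters on your grids, because they can resist cleavage 20 nucleotides downstream.

1. Stagger three unique sites from about 20 to 85 nucleotides downstream, since re-priming gaps can extend farther.
2. Test DpnI with the nearest one, two and three enzymes, because these distances come from one system.
3. Examine survivors on native, then denaturing, gels. Downstream duplex proves nothing, as contaminants have it too.
4. Image the shortest window retaining stalled and restart strands without Okazaki fragments. Shorter gaps will be missing.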